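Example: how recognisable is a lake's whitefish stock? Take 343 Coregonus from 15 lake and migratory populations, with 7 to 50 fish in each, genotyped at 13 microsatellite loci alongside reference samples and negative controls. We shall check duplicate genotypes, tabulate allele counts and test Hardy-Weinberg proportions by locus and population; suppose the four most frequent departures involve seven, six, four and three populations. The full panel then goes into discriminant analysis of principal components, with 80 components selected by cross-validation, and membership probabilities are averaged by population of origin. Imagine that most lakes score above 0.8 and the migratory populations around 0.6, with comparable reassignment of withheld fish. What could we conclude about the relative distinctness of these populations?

Let's follow a fish into the dataset. It hatches with two alleles at each locus, and migration, capture and the wait before sampling change neither. Its DNA may degrade in storage, and during PCR an allele with a mutated primer site may fail to amplify. The inherited state survives, but we might read a heterozygote as a homozygote, and a null allele would do this again in a duplicate.

Could the four loci with frequent Hardy-Weinberg departures therefore distort our picture? They account for 20 of their 60 locus-population combinations, which is more than chance would explain, although none departs in even half the populations. However, discriminant analysis of principal components does not assume Hardy-Weinberg proportions. To create a gap of 0.2 or more, errors would have to give the lakes consistent false signatures or selectively blur the migratory fish, against the information in nine other loci. Scattered departures are unlikely to do that, and inherited null alleles partly reflect real population differences anyway. Rerunning without those four is a cheap check, remembering that fewer markers will usually lower assignment somewhat.

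We might also wonder whether 80 components let us memorise 343 fish, especially in groups of seven. Overfitting would give high scores for training fish and poor ones for withheld fish. We see comparable reassignment, so it does not explain the pattern, though the smallest populations have imprecise scores.

We can conclude that most lake populations are more genetically distinct and recognisable with this panel than the migratory populations, which overlap more with other sampled groups. That fits isolation and drift in lakes, with greater gene flow or shared ancestry among migratory stocks. The 0.6 measures assignment confidence among these 15 populations, so we should not read it as 40% foreign ancestry or as a migration rate.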